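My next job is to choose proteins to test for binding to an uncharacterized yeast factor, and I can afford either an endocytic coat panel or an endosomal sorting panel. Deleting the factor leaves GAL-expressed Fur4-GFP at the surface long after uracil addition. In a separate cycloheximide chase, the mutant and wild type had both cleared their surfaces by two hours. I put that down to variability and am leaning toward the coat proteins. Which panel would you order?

Hold the order until you have rates for both treatments, because their disagreement may be your best clue. Fur4 can linger because it enters slowly or because it keeps coming back. Cycloheximide blocks that return and can make a sorting mutant look normal.

The block has been shown only under narrow conditions, so verify it first. After glucose shutoff and an hour of carbon starvation, vps37Δ cells should regain surface Fur4 with glucose, but not with glucose plus 0.1 mg/ml cycloheximide.

Next, induce your mutant and wild type for 90 minutes and repress for 20. Give each either 40 µg/ml uracil or cycloheximide, and image for up to two hours. In the drug-treated cultures, also measure uracil uptake and plot the percentage remaining on a log scale against time.

A shallower mutant slope indicates slow internalization and favors the coat panel. Matching slopes, with delayed clearance only in uracil, indicate increased recycling and favor the sorting panel, although a subtle entry defect remains possible. Since the triggers differ, also check that surface ubiquitination is normal and that your deletion does not increase an ESCRT mutant's sensitivity to 5-fluorouracil.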